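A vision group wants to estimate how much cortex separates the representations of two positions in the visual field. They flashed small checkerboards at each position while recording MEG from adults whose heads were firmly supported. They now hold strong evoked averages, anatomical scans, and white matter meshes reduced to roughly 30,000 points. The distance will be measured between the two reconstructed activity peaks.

Evoked fields arise mainly from currents along pyramidal dendrites, which follow cortical columns. A source at w with strength s and unit direction u produces the sensor pattern b = sL(w)u, where L is the three-column lead field. If u is wrong, the inversion may compensate by moving the source, altering the measured distance.

Rotating u through θ changes it by a vector of length 2 sin(θ/2). Good recordings resolve about 15°, a change of 0.26. Substituting full-resolution or patch-averaged white normals gives about 10°, or 0.17, so no improvement should be expected.

A column, however, runs from w toward a pial point p, possibly obliquely. Approximating it as straight gives

u = (p − w)/‖p − w‖.

This lies about 25° from the normal, a detectable change of 0.43.

Therefore, keep identical vertex indices when decimating both surfaces, compute u for each pair, rebuild the lead fields, and invert. Since this approximation has had little testing, check that free energy exceeds the decimated-normal model's by more than 3 before measuring the peak separation.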